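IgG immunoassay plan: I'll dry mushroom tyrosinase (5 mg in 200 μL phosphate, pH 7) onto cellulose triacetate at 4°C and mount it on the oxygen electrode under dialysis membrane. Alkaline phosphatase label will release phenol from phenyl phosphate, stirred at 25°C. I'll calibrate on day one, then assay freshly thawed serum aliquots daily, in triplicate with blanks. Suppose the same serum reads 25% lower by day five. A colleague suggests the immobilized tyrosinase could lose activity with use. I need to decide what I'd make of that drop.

Tyrosinase consumes oxygen while converting phenol to a quinone. It gradually inactivates itself during turnover, and the quinone also attacks the enzyme and fouls membranes. Five days of use could readily cost a quarter of the response, and a day-one calibration would convert that into an apparent concentration change. Blanks and triplicates won't correct it, and freshly thawed IgG should be stable.

I'd treat the drop as probable sensor drift. Lost activity lowers the raw signal, which reads as less IgG in a sandwich format but more in a competitive one. I'll run a fixed phenol standard daily to confirm it, recalibrate with IgG standards each session, and replace the membrane when its response fades.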